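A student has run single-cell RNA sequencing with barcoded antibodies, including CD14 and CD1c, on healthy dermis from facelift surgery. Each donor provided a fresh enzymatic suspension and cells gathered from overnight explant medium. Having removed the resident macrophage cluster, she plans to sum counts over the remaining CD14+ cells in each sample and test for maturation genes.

Sum counts only from CD14+CD1c+ cells in both preparations, using the antibody signals and keeping dim CD1c positives.

**1. Why is CD14 insufficient?** The fresh suspension still contains CD1c− monocyte-derived macrophages, whereas emigrants are essentially the CD1c+ dendritic subset. Summing hides that mismatch.

**2. What would her original plan show?** Macrophage transcripts would seem repressed and dendritic transcripts induced, even if no cell had changed.

**3. What should she verify, given inconsistent findings across labs?** She should digest explants after culture and confirm that CD14+CD1c− cells remain inside, with few reaching the medium.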